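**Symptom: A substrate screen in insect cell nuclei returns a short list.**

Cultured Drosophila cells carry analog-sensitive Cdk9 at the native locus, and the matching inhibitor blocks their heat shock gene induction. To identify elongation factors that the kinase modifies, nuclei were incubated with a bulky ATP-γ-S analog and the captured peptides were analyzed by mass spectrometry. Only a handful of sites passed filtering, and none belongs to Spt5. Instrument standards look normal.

**Likely cause:** The native kinase deposits too little label. A line that is fully sensitive to inhibitor can still fail here, and rerunning the samples will not add label. The enzyme may be scarce, or its sites may already carry phosphate. Clearing sites by inhibitor pretreatment is untested, so increase the enzyme first.

**Remedy:**

1. Introduce a construct expressing tagged analog-sensitive Cdk9 into the edited cells. This is the main correction.
2. Show by immunoblot that Cdk9 has increased. Immunoprecipitate the tag and probe for cyclin T, because unpartnered kinase adds little activity.
3. Grow two or more replicates, each supplying about 1 mg of nuclear protein. Add two negative controls: wild-type nuclei with analog, and overexpressing nuclei with ordinary ATP.
4. Swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times.
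5. Rotate nuclei for two hours at 30°C in 2 mL of that buffer plus 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, omitting ATP and GTP. Pellet them.
6. Alkylate samples with p-nitrobenzyl mesylate and blot for thiophosphate ester. Proceed to mass spectrometry when the supplemented cells clearly exceed both controls and the knock-in alone.
7. Retain sites common to all replicates, discard any seen in a control, and check for Spt5.

**Cautions:** Support for this remedy is narrow and the conditions may need adjusting for fly cells, so let the blot decide. It is unnecessary in lines that already give strong specific labeling and known targets. Added kinase can create artificial substrates, so seek matching decreases in inhibitor-treated cells without the construct, and verify key proteins with purified enzyme. Absence from the list does not exclude a protein.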